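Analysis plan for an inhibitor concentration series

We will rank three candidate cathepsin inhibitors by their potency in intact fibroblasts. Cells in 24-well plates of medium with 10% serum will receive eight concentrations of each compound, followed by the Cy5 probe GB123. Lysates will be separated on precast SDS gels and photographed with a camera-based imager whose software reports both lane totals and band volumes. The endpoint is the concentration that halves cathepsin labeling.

Curves will be fitted to individual band volumes. GB123 labels serum albumin independently of its warhead, and that fluorescence survives denaturing electrophoresis. Lane totals would therefore level off above zero even at complete inhibition, making the compounds look less effective.

Every gel will include vehicle alone, GB123 alone, GB123 after one hour with 50 µM JPM-OEt, and the nonreactive amide GB125. We expect a strong band near 66 kDa in all three probe lanes, and will not treat it as a failed control.

A band will qualify only if JPM-OEt suppresses it and GB125 does not label it. Cathepsins B and L should run at about 24–35 kDa. After subtracting local background, we will calculate percent inhibition as 100 × (1 − treated band / uninhibited band), using exposures that do not saturate those bands.

No general albumin-to-cathepsin ratio is established, so we will measure albumin on each gel. If it interferes, we will try quenched GB119, which labels albumin only weakly but may miss cathepsin B.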